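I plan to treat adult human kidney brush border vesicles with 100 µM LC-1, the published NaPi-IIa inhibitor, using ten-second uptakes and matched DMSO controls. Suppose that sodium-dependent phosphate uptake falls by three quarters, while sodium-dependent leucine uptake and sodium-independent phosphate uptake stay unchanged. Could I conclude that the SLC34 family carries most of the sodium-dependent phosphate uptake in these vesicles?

Leaky vesicles or a collapsed sodium gradient would be the first objection, but unchanged leucine uptake answers it.

Assigning a contribution with just one drug should still make you pause, since any further action on the readout is silently included. Valinomycin, for instance, is added to relieve a membrane voltage but can also inhibit the enzyme under study, disguising its response to that voltage.

LC-1 does have further actions. It blocks NaPi-IIb and IIc as well as NaPi-IIa, exaggerating the last one's share in human vesicles by about 20–40 percentage points. A claim about NaPi-IIa would need a selective inhibitor such as BAY-767.

To mislead you, though, the extra targets must lie outside the thing you're naming. Those three transporters are the SLC34 family, and the family is what you asked about. Incomplete block would only make your figure conservative. So yes, go ahead with LC-1 alone, and report 100 × (vehicle − LC-1)/vehicle as total SLC34 activity.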